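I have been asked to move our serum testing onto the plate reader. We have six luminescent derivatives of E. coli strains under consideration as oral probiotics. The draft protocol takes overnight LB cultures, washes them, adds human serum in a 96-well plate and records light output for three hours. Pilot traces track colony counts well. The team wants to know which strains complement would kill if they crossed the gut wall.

Agreement with colony counts validates the detector, but I still have to ask what state the cells are in when they enter the well. An E. coli strain that dies in serum after LB can multiply there after glucose minimal medium. The shift varies by strain, so I cannot correct for it afterward.

I will grow every strain and control in both LB and M9 with 0.4% glucose, using washed starters and no yeast extract, casamino acids or added iron. After matching growth phase, I will wash the cells and add them straight to normal and heat-inactivated serum.

Light output depends on metabolism, so each medium needs its own check against plate counts. I will calculate F = CFU(t)/CFU(0), leave values above one uncapped, and judge each strain on its highest survival in normal serum.

Gut-derived cells appear closer to minimal-medium cultures, although that rests on limited mouse evidence. Where my media disagree, I will request feces from mice carrying only that strain and assay the washed bacteria without culturing them.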